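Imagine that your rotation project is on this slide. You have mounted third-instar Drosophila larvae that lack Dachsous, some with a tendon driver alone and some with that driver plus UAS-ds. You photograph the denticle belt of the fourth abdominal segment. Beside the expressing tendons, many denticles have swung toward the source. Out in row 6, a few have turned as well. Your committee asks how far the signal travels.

You are tempted to answer two cells. Yet distant denticles can also shift in larvae lacking Fat, where Ds–Ft bridges cannot form. A range of one can look like two.

So, before any wild-type control, drive the same construct in ft− larvae on a matched background. Raise driver-only ft− larvae too, because the two mutants differ to begin with, especially in rows 2–4.

Check the cell outlines. Rows 1, 2, 4 and 5 touch tendons, rows 0 and 6 test propagation, and row 3 is ambiguous. Score each row blind as (anterior − posterior)/(all denticles, including sideways ones). Start with five larvae per genotype, adding more according to their variance.

Now take the transgene's shift in ds− and subtract its shift in ft−, each measured from its own baseline. Put a confidence interval across larvae on that difference. Only an excess toward the source counts, and only if the intervening cells respond.

Confirm that adjacent ft− rows have not clearly turned, and ask whether row 6 tracks 5 and row 0 tracks 1. Expect only immediate neighbours to respond, although the evidence is too thin to exclude weak relay and we are assuming similar side effects in both mutants.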